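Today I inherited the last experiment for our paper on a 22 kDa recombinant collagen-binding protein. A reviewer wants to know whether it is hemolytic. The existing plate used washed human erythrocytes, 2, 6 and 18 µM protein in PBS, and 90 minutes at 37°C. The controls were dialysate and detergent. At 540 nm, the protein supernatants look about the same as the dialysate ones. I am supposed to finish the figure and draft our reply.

Before drafting anything, I notice that the dialysate wells contained no added protein. Such wells can develop visible lysis within 90 minutes, whereas albumin stabilizes washed cells, and our protein might too. Matching dialysate could thus conceal activity as large as that entire background. I cannot recover the answer from this plate.

The repeat needs bovine serum albumin (BSA) in dialysate at 2, 6 and 18 µM as the zero. BSA is about three times heavier than our protein, so I also need a mass-matched set at roughly 0.044, 0.13 and 0.40 mg/mL. Protein, detergent and plain dialysate wells will run beside them, with supernatant also sampled at the start.

For the figure, I'll plot 100 × (A_protein − A_BSA) / (A_detergent − A_BSA), using each dose's own BSA absorbance, and show dialysate separately. There is no established typical gap between the two controls, so I'll measure ours.

If we land slightly above BSA, I'll look for a dose trend and try another inert protein, because we might just be protecting less effectively. The reply can wait until then.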